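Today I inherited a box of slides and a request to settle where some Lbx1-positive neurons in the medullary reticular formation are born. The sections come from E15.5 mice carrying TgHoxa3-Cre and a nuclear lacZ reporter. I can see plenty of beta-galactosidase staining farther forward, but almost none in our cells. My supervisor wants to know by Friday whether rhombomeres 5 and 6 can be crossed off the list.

The natural first move is to count the blank cells and cross off both segments. But this transgene only reaches through rostral r6. Neurons from caudal r6 would look exactly like mine, however strong the staining farther forward. On Friday I can exclude r5 and rostral r6 at most.

To finish, I need MafB-Cre, which includes all of r6, plus Egr2-Cre for r3/r5, each bred to our lacZ reporter. I'll compare all three lines at E11.5, measuring how far label extends behind the Egr2-Cre r5 stripe. The reported edges rest on little evidence and might differ in our strain.

Then I'll calculate the labeled fraction of our Lbx1 group in each embryo. If all three lines mark it, that means r5. If only the Hoxa3 and MafB lines do, that means rostral r6. MafB-Cre alone would point to caudal r6, although I'd have to rule out Cre switching on after differentiation. I can cross off both segments only if MafB-Cre demonstrably covers them and our cells stay blank.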